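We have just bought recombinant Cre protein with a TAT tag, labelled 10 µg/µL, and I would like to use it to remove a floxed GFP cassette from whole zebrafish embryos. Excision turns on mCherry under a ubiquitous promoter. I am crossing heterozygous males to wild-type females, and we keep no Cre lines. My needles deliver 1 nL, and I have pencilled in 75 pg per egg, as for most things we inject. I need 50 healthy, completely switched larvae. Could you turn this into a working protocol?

Change the dose to 1 ng per egg. At 75 pg you should expect no visible recombination. Amounts like that suit mRNA, which is translated many times, whereas injected protein is never replenished. This probably explains why so much more is needed.

1. Work out the concentration. The dose in ng divided by the volume in nL gives µg/µL, so you need 1 µg/µL. If your drop size is uncertain, lean towards 2 ng. Half a nanogram gives mostly mosaics, while heavy losses are a concern at around 10 ng.

2. Dilute on the morning of injection. Confirm the mass concentration of your lot, then mix 1 µL of stock with 9 µL of ultrapure water on ice.

3. Collect enough eggs. The carriers needed equal the larvae wanted ÷ (healthy fraction × fully converted fraction). That product is about two thirds at 1 ng, so 50 larvae need about 75 carriers. Allow 100 for safety. Only half of your eggs are carriers, so inject 200.

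4. Inject into the cell at the one-cell stage. Despite the tag, filling the chorion with protein will not convert the embryo. Keep uninjected and mock-injected siblings from each clutch.

5. Score at four days beside those controls. Count a larva as fully converted only if mCherry is even and GFP is absent, since mosaics are red too.

6. Adjust the next session. Double the dose if the larvae are healthy but mostly mosaic. Lower it if deaths and malformations clearly exceed those in the controls.

This guidance rests on fluorescence scoring with one commercial lot and one reporter, and true doses may be up to twice the nominal ones. Where toxicity begins between 1 and 10 ng is unknown. If you can spare the eggs, compare 0.5, 1, 2 and 5 ng, and keep whichever gives the highest share of healthy, fully converted larvae.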